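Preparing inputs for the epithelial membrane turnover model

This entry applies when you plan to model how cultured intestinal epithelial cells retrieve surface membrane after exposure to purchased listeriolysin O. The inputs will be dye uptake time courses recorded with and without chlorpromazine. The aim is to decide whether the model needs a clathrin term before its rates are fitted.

1. **Collect vehicle, inhibitor, toxin and combination data.** With pneumolysin in glia, chlorpromazine inhibits at low toxin doses but adds injury and fails at higher ones. Anything similar here could make you delete a real pathway.

2. **Count propidium iodide-positive cells per total cells during the recording.** Compare the combination with each lone agent. This is the decisive check, because reagents that are harmless apart may be harmful together.

3. **Verify that transferrin uptake drops.** An inactive drug would also make clathrin look dispensable.

4. **Normalize to time zero, then to the matching toxin-free curve.** Using inhibitor alone as the combination's reference removes baseline drug effects, though not joint damage.

5. **Choose what to fit, since the model will inherit any misreading.** If damage rises with the combination, withhold those curves and remeasure uptake and damage with less toxin. If damage and uptake are both unchanged, try an unrelated clathrin inhibitor before dropping the term. If uptake falls with damage unchanged, include the clathrin term and fit it for that dose.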